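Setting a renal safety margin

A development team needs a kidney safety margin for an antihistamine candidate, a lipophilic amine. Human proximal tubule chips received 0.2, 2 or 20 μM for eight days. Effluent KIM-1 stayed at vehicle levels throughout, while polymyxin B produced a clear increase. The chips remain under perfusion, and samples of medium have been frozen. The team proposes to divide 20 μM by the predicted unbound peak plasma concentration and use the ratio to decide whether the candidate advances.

The only compound shown to raise KIM-1 here is polymyxin B, which may injure cells quite differently from the candidate. Release requires expression and regulated shedding, and it can stay flat at ten times a concentration that kills cells, even when this control responds. Evidence for such misses is sparse and their frequency is unknown, so the margin's numerator must be established directly.

1. Measure death in the chips at every dose, including vehicle and positive controls. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C.

2. Count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei. Chips are the replicates, and their variability determines group size. A two-day plate assay cannot substitute, because it may miss concentrations that injure chips over a week.

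3. Quantify parent and metabolites by LC–MS/MS in inlet medium, effluent and cell lysates. Lipophilic cations bind plastic and accumulate in cells, so 20 μM may describe exposure poorly. Metabolites demonstrate uptake, and a cell-free chip helps estimate device losses.

4. Sequence RNA from parallel chips to look for sublethal effects. Follow altered pathways with functional tests, such as adhesion, cell cycle or sterol assays. Monolayer confirmation is indirect, and a proposed cause of death is doubtful unless it tracks toxicity across related compounds.

5. Compare readouts. Increased death marks a dose as injurious whatever KIM-1 shows. Base the numerator on the highest confirmed exposure at and below which direct measures are also negative, preferably in several donors.

Until then, the team can report only that KIM-1 did not increase at the nominal concentrations, leaving both injury and the margin undetermined. Any injury found in chips would not by itself establish harm in patients.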